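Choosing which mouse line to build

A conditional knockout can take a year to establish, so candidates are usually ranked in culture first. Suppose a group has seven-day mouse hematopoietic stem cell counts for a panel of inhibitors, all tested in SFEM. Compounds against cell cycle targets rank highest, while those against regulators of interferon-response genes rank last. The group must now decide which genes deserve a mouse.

The bottom of this ranking is unreliable. SFEM contains albumin and fosters differentiation and inflammatory cytokine output, so targets supporting basal interferon signaling can appear unimportant even at increased doses.

Before discarding them, retest their inhibitors in SFEM and in polyvinyl alcohol medium, where inflammation stays low, using the same donors. Calculate treated/vehicle ratios from absolute stem cell numbers. Restore to the shortlist any target whose ratio falls reproducibly in polyvinyl alcohol. Whether dormant stem cells in living marrow share that requirement remains a question for the knockout.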